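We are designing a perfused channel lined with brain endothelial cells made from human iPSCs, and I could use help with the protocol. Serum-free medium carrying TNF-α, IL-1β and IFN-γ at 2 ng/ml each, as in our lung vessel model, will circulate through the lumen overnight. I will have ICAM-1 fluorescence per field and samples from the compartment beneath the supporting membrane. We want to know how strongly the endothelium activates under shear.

Find the dose for this channel before using the lung recipe. On static nanomembrane chips, serum-free cells from one iPSC line activate and sometimes leak at 10 pg/ml each, mostly lose their barrier at 25, and are visibly depleted at 50 to 100. Whether that holds under flow is not established. If it does, your fluorescence per field would partly reflect how many cells remain.

Perfuse separate channels with 0, 1, 10, 25, 50 and 100 pg/ml each, plus your 2 ng/ml, keeping medium, duration and luminal delivery constant. Examine them live by phase contrast, and include ruined channels in your report.

Because an unbroken appearance can hide leak, follow with an hour of lucifer yellow. Remove the membrane's contribution using 1/Pe = 1/Ps − 1/Pm, where the permeabilities are those of the endothelium, the whole system and a coated, cell-free device, respectively. Compare both Pe and ICAM-1 with unstimulated channels from that run.

Adopt the lowest dose that gives the activation you need with full coverage and acceptable leak.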